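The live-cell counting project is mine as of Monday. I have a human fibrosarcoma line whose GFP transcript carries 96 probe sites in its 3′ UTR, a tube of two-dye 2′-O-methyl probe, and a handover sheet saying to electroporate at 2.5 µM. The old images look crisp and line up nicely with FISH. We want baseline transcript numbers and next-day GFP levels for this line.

I cannot call anything baseline yet, because 2.5 µM beacon could itself lift both mRNA and GFP. FISH would still agree, as it would count the surplus too. I will dilute stepwise to 0.05 µM and see where matched spots divided by FISH spots levels off at 5 hours. Independently, I will check RT-qPCR and flow against buffer-only electroporation at imaging time and 24 hours. My working dose will be the lowest on that plateau with expression unchanged. I expect 0.4-0.8 µM, though that guidance is thinly supported and my controls will decide.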